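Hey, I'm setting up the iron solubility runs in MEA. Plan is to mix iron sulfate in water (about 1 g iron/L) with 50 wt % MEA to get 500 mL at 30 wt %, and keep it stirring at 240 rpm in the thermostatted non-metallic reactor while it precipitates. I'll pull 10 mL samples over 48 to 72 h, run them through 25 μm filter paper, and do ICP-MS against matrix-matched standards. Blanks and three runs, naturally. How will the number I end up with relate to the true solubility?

The obvious reading is that once the filtrate concentration levels off, you have the solubility. That requires the filter to remove all the solid, though, because ICP-MS counts particulate iron along with dissolved iron.

In 30 wt % MEA, at roughly pH 12, iron comes down as hydroxides and, with any air present, ferric oxyhydroxides. These form particles from nanometres to a few microns across, and stirring keeps them suspended. Your paper will catch big flocs and pass much of the fine material. You have roughly 400 mg/L of iron in total, so just 1% getting through adds 4 mg/L, which could rival or swamp the dissolved amount. Blanks and triplicates won't reveal that.

So expect an overestimate, possibly a large one, that depends on the filter. Split some samples between the paper, a 0.2 μm membrane and an MEA-compatible ultrafilter of about 10 kDa, acidifying only afterwards. Use the ultrafiltrate's plateau as your best solubility estimate, and treat the 25 μm figure as an upper bound.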